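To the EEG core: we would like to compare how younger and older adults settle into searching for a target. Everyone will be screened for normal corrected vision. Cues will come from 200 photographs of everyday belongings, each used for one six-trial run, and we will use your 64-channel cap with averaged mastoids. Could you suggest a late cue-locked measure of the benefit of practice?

Eyesight is the usual objection to an age comparison, and your screening addresses it.

Ranking groups by a change score, though, requires knowing which direction counts as a reduction. That depends on the polarity of the underlying response, and guessing wrongly reverses the ranking.

The customary choice would be the late positive component (LPC), which drops as simple shapes repeat. With photographs, the small literature points to an unexplained difference: the window holds a frontocentral negative slow wave, whose reduction sends voltage upwards. Under the LPC label, whichever group reduced it most would seem to be straining hardest.

We suggest identifying the wave in each age group first, since we can't assume they match. We will collapse repetitions, display Fz, Cz and Pz, and map 475–700 ms. Where a sustained frontocentral negativity appears, we will supply each person's signed Cz mean for later presentations minus the first, with positive values meaning a smaller wave. You will get the N2 (200–250 ms) and N400 (350–450 ms) in separate columns, to compare with the late score and with search times.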